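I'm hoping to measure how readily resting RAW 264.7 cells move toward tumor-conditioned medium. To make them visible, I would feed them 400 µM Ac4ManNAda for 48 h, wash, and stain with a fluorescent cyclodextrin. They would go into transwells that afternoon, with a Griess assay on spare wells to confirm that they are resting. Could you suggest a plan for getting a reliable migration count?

Your label will change the movement you want to measure. That feeding schedule brings migration, F-actin and CD86 to about the levels LPS produces, with no probe present. Nitric oxide is not induced during the next day, so activated cells would pass your Griess check.

Run solvent-matched cells, labeled cells, and labeled cells with probe, each toward both control and conditioned medium. Add probe-free groups pretreated for 48 h with 400 µM amantadine or 2 mM ManNAc to separate tag from sugar. Count every membrane with the same endpoint nuclear stain, and measure CD11b and CD86 in parallel wells. Judge the probe's effect only within the labeled batch. An overnight rest won't reset the cells, as CD86 stays high for at least 48 h after washout.

Why would a tracking label do this? The effect follows adamantane: amantadine raises CD11b and F-actin without any sugar, while ManNAc leaves activation markers alone. The molecular route has yet to be worked out.

Take your resting migration figure from the solvent-matched cells, and describe the labeled cells as activated.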